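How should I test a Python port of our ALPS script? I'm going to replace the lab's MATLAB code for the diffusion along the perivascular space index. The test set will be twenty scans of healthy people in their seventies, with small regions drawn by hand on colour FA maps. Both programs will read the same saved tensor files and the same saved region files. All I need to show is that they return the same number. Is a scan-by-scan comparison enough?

Yes, that is enough.

Region placement matters when an ALPS value is going to be interpreted or compared between people. In healthy older adults, regions chosen on ordinary colour FA maps give values roughly 0.1 higher than regions that avoid voxels where the middle eigenvalue is more than 1.8 times the smallest. A study of those people's biology would have reason to place regions both ways.

Your two programs, however, read identical tensors and identical regions. Whatever those voxels contain, and whatever makes their diffusion unequal, it enters both calculations equally. Any disagreement must come from how the programs read the files or do the arithmetic.

Have each program average the diagonal tensor elements within each region and compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), where x is left–right. Set a tolerance suited to your floating-point precision, then subtract one output from the other for every hemisphere. Use the regions just as they are saved, and accept the port if all the differences fall within that tolerance.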